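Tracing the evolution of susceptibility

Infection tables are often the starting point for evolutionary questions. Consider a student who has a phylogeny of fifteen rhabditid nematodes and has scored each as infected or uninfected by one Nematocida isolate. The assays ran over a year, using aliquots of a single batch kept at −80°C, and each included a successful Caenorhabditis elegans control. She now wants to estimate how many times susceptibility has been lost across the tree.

Every inferred loss rests on the uninfected entries, so these must be secured before any model is fitted. In the freezer, a preparation can cease to infect marginal hosts while remaining infectious to C. elegans. A change in the tube could then appear on the tree as an evolutionary event, with no warning from the controls.

The student can retain her positives, but she must retest every negative species with spores purified from live cultures and plated the same day, without freezing. She should use at least two strains per species, matched doses plus a higher one, and permissive and spore-free controls. Each staggered group needs its own new preparation. Worms are scored after about 72 hours at 23°C, with negatives checked again at 120 hours.

Species infected only by fresh spores are weakly susceptible and count as hosts. She can then reconstruct ancestral states from the corrected table, treating the remaining negatives as no infection detected under those conditions.

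Support for the storage effect is narrow, and its size is unknown. She can assess it by assaying one preparation before and after storage on her least susceptible host.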